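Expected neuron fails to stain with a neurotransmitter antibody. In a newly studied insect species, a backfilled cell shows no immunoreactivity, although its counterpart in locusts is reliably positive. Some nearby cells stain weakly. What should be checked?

Check the staining first, because weak neighbors suggest that the protocol is marginal in this species. Process a locust ganglion alongside backfilled and unfilled ganglia from your insect, using the same solutions.

If only the backfilled tissue is poor, the cell may have lost transmitter during the fill, or the tracer may be masking the signal. Shorten the fill, keep it at 4 °C, and use neurobiotin or a fluorescent dextran rather than cobalt.

If the locust is also weak, suspect the antibody or fixative. Try a fresh aliquot and match fixation to the immunogen, since many GABA and octopamine antisera need glutaraldehyde, while histamine usually needs carbodiimide.

If your species is weak throughout, improve penetration. Desheath or section the ganglion, use 0.3 to 0.5% Triton, and titrate the primary with incubations of two to three days in the cold. For a peptide, try another antiserum, as the epitope may differ.

If other cells become bright and yours stays blank, inspect its terminals, since somata can hold little transmitter. Then confirm the homology from its primary neurite tract, branching and target, because a backfill can label several similar neurons. A real species difference is plausible at that point, and I would support it with several animals and in situ hybridization for the synthetic enzyme or peptide precursor.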